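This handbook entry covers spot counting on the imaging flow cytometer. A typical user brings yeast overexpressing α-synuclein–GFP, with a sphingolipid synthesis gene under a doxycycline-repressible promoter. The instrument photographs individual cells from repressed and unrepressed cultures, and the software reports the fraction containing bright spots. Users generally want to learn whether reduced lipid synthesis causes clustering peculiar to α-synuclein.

1. Bring a strain expressing GFP that ends in the last nine residues of Ras2 or Ste18, ideally one of each. Sphingolipid disruption can put these harmless membrane-anchored proteins into puncta about as readily as α-synuclein, so they set the baseline for specificity.
2. Include soluble GFP and A30P, using one vector and promoter throughout. Never rely on these two alone, because both can stay diffuse while membrane cargo is mishandled.
3. Check anchored GFP in untreated wild type for a clear rim, normal growth and abundance near α-synuclein's. Otherwise, the comparison is unfair.
4. Run every strain with and without repression, at a level soluble GFP cells tolerate. Acquire after about six hours of induction with identical spot settings, so that counts are comparable.
5. Subtract anchored GFP's increase in spotted cells from α-synuclein's increase. Only the remainder might be specific. Report similar increases as a general handling defect.
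6. Compare repressed-to-unrepressed growth ratios separately after about three days. Anchored GFP can also become toxic, and spot counts do not tell you how much.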